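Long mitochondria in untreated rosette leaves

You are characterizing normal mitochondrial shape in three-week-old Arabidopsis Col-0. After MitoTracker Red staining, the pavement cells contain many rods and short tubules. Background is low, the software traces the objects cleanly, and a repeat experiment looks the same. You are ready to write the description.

Writing "normally elongated" could attribute a staining effect to the plant. This dye can increase apparent size and length relative to protein labels, and it would do so in each repeat.

Remeasure pavement cells in an unstained mitochondrial GFP line with the same light history, and base your description on those. Little evidence exists on the error's size, so check yours by comparing GFP-channel lengths after dye or solvent alone. Without a reporter, state that your stained lengths may be overestimates. Large differences between equally stained treatments remain informative.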